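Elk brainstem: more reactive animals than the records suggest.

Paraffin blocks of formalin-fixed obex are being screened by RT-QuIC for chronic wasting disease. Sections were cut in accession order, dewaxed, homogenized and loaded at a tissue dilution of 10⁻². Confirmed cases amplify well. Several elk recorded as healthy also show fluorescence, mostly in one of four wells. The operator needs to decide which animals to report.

**Likely causes.** Concentrated dewaxed brain can react without infection, although not every laboratory sees this. Prions can also travel between blocks on the microtome. Good amplification of positives excludes neither problem.

**Fix the cutting first.** Remove each suspect block's exposed surface with an unused blade, then collect sections with a second. Simply rerunning is insufficient: chance signals may disappear, but transferred prions can show up again even in fresh homogenate.

**Then fix the loading.** Run known positives, including weak ones, and dozens of matched negatives from 10⁻² to 10⁻⁸. Cleanly recut and retest reactive negatives before adopting the single dilution with the best separation. Try 10⁻⁴ first, meaning 1:1,000 of a 10% homogenate. That figure comes from human tissue, so let the elk titration decide.

**Rescore.** Average each animal's four well maxima. Report positives only when this exceeds the negatives' mean plus five standard deviations and at least two wells rise. For a lone rising well, add four and assess all eight. Refer animals reacting only at stronger loadings for immunohistochemistry, since dilution can hide early infection.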